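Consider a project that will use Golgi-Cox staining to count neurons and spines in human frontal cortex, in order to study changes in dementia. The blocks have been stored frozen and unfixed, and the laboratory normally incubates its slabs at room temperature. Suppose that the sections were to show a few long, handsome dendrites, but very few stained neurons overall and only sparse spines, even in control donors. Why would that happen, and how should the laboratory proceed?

This appearance is a known result of warm impregnation in frozen, unfixed human cerebellum. There, a month at room temperature shows about a quarter of the neurons revealed near 0 °C, and at 37 °C spines are hardly stained. Long dendrites do not establish success, because maximum visible reach is actually about 15% shorter in the cold than at room temperature.

The mechanism is unsettled. Thawed brain digests itself rapidly in saline at 37 °C and slowly on ice, which makes autolysis plausible. However, Golgi-Cox solution also fixes tissue, and temperature might instead alter the formation of deposits.

Frontal lobe does stain with cold Golgi-Cox, but the improvement seen in cerebellum may not carry over. The laboratory should compare the two conditions before committing its collection.

1. Thaw tissue from one brain and cut a few pairs of adjacent 3 mm slabs.
2. Process one member of each pair by the normal protocol.
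3. Place the other in 1% potassium dichromate, 1% potassium chromate and 1% mercuric chloride, observing precautions for toxic solutions. Do not substitute a silver nitrate recipe, which stains mainly vessels when cold.
4. Keep this jar in darkness in a bath of ice and water, which is colder than a refrigerator.
5. Change its solution on days 1, 8, 15, 22 and 28, and remove the slabs on day 30.
6. Code the sections and score neuron number, spine density and dendritic reach blind, at the same depth in each slab.

The outcome identifies the better protocol for this cortex. It does not identify the reason for any difference.

If both sets are poor, investigate the condition of the tissue and the reagents. If cold offers no clear gain and the normal protocol stains well, keep the normal protocol. If the cold slabs show clearly more neurons and spines, with dendrites long enough for the project, stain the whole series in ice water.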